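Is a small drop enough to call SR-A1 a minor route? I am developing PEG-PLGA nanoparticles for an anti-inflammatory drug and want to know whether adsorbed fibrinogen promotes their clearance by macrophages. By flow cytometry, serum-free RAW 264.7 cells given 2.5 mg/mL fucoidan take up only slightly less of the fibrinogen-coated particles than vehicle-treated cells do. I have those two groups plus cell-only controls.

You first need to know what fucoidan does to your particles without fibrinogen. At saturation it can raise bare PEG polymersome uptake in serum-free RAW 264.7 cells across different surface chemistries. If that also happens with your material, a small net drop could hide substantial inhibition. It is not established for PEG-PLGA, so check directly.

Cross bare and coated particles with vehicle and fucoidan, titrating up to saturation on washed, serum-free cells. After subtracting cell-only fluorescence, divide each fucoidan median by its vehicle median within each biological replicate. Compare the bare and coated ratios by testing the coating-by-treatment interaction on log fluorescence.

Should bare uptake go up while coated uptake goes down, even your modest decrease supports recognition of the adsorbed protein. Should bare uptake stay put, your original comparison is easier to defend. Dividing one ratio by the other summarizes the contrast, but assumes both particles get the same enhancement.

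Before ranking SR-A1 as major or minor, check viability and surface receptor levels, and test a knockdown.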